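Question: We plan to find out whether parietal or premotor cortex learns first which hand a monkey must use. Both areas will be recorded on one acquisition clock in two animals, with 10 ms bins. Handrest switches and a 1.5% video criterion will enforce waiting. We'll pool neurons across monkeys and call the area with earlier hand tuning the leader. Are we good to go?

Best answer: Synchronisation is the usual worry with latencies, but your common clock takes care of it.

I'd look instead at your use of a pass/fail gate to hold behaviour constant. Trials that pass a gate can still differ systematically beneath it, and an onset measure responds to the first reliable difference, whatever its source.

Suppose one monkey flexes the designated fingers very slightly after the cue. Motor commands or feedback could give its parietal neurons an early flash of tuning. That animal alone might pull the pooled onset forward, and you'd declare that parietal cortex chooses the hand. The link between such twitches and tuning is only correlational, but your whole ranking is exposed to it.

Movements small enough to pass 1.5% can still reveal the instruction, so test for them before ranking anything. Save each hand's continuous position and luminance, with reference values from before the cue. In each monkey's accepted trials, run a cross-validated linear discriminant on cue and delay motion, and compare it with shuffled labels. Then plot each hand's trace against that animal's tuning onset. Flag onsets as possibly movement-related wherever motion predicts the hand, and see whether the early tuning, and the lead, persist in an animal whose motion doesn't.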